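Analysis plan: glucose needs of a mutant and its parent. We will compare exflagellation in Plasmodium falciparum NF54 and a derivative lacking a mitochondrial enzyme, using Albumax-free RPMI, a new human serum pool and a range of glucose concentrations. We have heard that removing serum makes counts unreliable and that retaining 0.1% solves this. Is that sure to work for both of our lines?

No, although it is the right starting level. In Albumax-free RPMI, NF54 exflagellates erratically without serum even when well supplied with glucose. At 0.1% serum, it responds maximally with glucose and not at all without. The mutant and the new pool could each shift the suitable level, so both lines will pass a qualifying assay before they are compared.

1. We will prepare glucose-free RPMI with 10 µL serum per 10 mL, adding either 11.1 mM glucose or none. Taking serum glucose as roughly 5 mM, the background will be about 5 µM.
2. Each culture will have its own reference containing glucose and 10% serum. This keeps a line that simply makes fewer males from being mistaken for one that needs more glucose. That serum level cannot serve for the dose series, since its estimated 500 µM glucose already saturates the parental response.
3. Cells will receive three warm washes in their assigned medium, followed by activation in that medium with 100 µM xanthurenic acid at room temperature.
4. The endpoint will be exflagellation centres at 20 minutes. Rounding will be disregarded because it continues under glucose deprivation.
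5. A line will qualify if its glucose arm matches its reference and its glucose-free arm produces no centres.
6. Should either line fail, we will titrate serum from 10% to zero, with and without glucose, in at least three independent cultures, and seek a level that satisfies both criteria in both lines.
7. We will then vary glucose at that fixed serum level, expressing counts as a fraction of each culture's reference. The series will bracket 100 µM and 300 µM, near which NF54 reaches half-maximal and maximal exflagellation.

We will begin at 0.1% serum and compare half-maximal glucose concentrations only after both lines qualify.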